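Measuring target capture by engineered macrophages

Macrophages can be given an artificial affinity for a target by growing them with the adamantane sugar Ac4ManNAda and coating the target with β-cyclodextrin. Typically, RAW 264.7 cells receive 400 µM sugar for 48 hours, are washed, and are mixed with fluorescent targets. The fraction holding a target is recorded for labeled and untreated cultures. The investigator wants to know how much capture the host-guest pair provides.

Subtracting untreated from labeled cells can overstate recognition, because adamantane labeling activates these macrophages without any cyclodextrin. Expect CD11b to rise, and CD86 and F-actin to approach the levels induced by lipopolysaccharide (LPS). Washing does not reset the cells, as CD86 stays raised for at least two days.

1. Measure labeling and growth together. Slower proliferation can lower the MTT signal by about a third, so repeat with equal cell numbers and a death stain before inferring toxicity.

2. Run the essential tag-only and sugar-only controls without cyclodextrin. Compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (each up to 800 µM), and ManNAc (2 mM, because uptake is poor). Include 400 µM Ac4ManNAc for acetylation and LPS (100 ng/mL, 24 hours) as a benchmark. Divide each marker's fluorescence by the vehicle value. A response to free tags but not control sugars implicates adamantane.

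3. Describe the state using CD11b, CD86, CD206, phalloidin flow cytometry and a Griess assay, after short and long exposures. Labeling alone should induce no nitric oxide, so avoid calling the cells simply resting or M1.

4. Offer one labeled batch plain targets, cyclodextrin targets, and cyclodextrin targets preblocked with amantadine. Recognition equals capture of cyclodextrin targets minus capture of plain ones. Blocking should remove much of this difference, although it is reversible and may be incomplete.

5. Estimate activation as labeled minus unlabeled capture of plain targets. Check whether pretreating macrophages with amantadine also raises capture with dose.

These expectations rest on limited replication in one cell line, and the mechanism is unknown. Acetylation effects and endotoxin have not been excluded, so keep the Ac4ManNAc arm and test your stock. The marker expectations apply to permeabilized cells, and surface changes may differ in size.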